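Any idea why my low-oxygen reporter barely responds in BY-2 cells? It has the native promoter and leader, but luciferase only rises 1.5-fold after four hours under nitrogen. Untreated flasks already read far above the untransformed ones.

My best bet is that your untreated cells are already short of oxygen, leaving little room for induction. Dense BY-2 cultures use it quickly, especially once they settle. Try cells three to four days after subculture, with 20 to 30 ml in a 250 ml flask at about 130 rpm and a breathable closure. Filter and freeze samples immediately. A signal well above untransformed cells doesn't prove hypoxia, though, because their background is almost zero.

Next I'd suspect the assay. Luciferase needs oxygen, and the firefly enzyme also needs ATP, so readings from live hypoxic cells underestimate induction. Measure aerated extracts instead, normalised to total protein.

The treatment could also be too harsh or too mild. Pure nitrogen can cause anoxia, which limits translation even with a native leader. Try 1 to 3% oxygen, or allow 30 to 60 minutes of recovery in air. Conversely, a single headspace flush can leave considerable oxygen, so use continuous humidified gas and keep shaking.

To separate these in one experiment, take your usual culture and a dilute, well-aerated one, and sample each at zero, one, two and four hours of nitrogen, then after recovery. Measure extract activity and run RT-qPCR for luciferase and an endogenous hypoxia gene such as ADH. If aeration lowers both starting transcripts, your controls were hypoxic. If luciferase RNA rises strongly without matching activity, translation is limited or existing enzyme is masking the increase. If both transcripts stay low, check the gas delivery.

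If ADH responds well but luciferase RNA doesn't, the construct or line is responsible. A nearby 35S enhancer driving the selection marker can raise basal expression, as can the insertion site. Screen ten or so independent calli for low background, retesting them in suspension. Failing that, separate the reporter from the enhancer or use a promoter built from repeated hypoxia-responsive elements. Whichever line you use, give it two days of good aeration first so that accumulated luciferase can decay.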